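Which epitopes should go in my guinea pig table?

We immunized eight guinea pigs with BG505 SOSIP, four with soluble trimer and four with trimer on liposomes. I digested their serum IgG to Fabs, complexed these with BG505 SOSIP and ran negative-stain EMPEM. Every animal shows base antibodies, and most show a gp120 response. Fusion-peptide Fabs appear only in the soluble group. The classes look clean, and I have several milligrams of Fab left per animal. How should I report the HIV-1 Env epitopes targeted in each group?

Best answer: Map all eight animals on a second, related trimer before filling in the table. An antibody can recognize the immunogen and still go unseen in its map, particularly at conserved gp41 sites. Your four liposome negatives share one probe, so they could share one blind spot.

1. Pick a stable, native-like trimer the animals never received. It should conserve the fusion peptide and bind your sera in ELISA. About 85% amino acid similarity to BG505 is a reasonable start, though the optimum is unknown.
2. Split each animal's Fabs and make a separate complex with each trimer. Incubate 15 µg trimer with 0.5–1 mg Fab overnight, then purify by size exclusion. Use identical conditions and similar particle counts for both groups.
3. Score every epitope by animal and probe, and note trimer disassembly.
4. Count an epitope if either probe shows it. This union is the animal's minimum repertoire. Keep the BG505 maps, since the other trimer can miss apex and other gp120 responses.
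5. Compare the groups on each probe and on the union. If the fusion-peptide difference vanishes, it may have reflected dominance or detectability.
6. If a serum neutralizes another strain, map it on that strain's trimer too, and test the assignment with mutant pseudoviruses.

The second trimer may help because strain-specific antibodies drop away, letting subdominant ones show, or because it falls apart less often. Both explanations are untested, and the evidence is too thin to predict how much you will gain. Repeat the BG505 complex to see whether sampling alone changes your calls, and check important negatives by competition or epitope-mutant binding. If the second probe adds epitopes, consider a third.

Label the remaining empty cells "not detected with these probes."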